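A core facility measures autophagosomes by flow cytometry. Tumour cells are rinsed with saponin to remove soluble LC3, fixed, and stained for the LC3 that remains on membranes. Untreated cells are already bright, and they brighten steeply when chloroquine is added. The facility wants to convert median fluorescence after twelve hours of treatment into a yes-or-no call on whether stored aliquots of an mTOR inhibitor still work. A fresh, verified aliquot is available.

Background-subtracted fluorescence tracks the pool of membrane-bound LC3, L. This pool fills at rate F and drains through lysosomes at rate kL:

dL/dt = F − kL.

Near steady state, L = F/k. If treatment multiplies F by a and k by b, the treated-to-vehicle ratio is a/b. Doubling formation while quadrupling k would halve the fluorescence, although twice as much LC3 is being turned over. Bright cells with rapid basal turnover can behave this way, so gating for brighter cells could condemn working aliquots.

Since a and b are unknown, measure the ratio with the verified aliquot before choosing a cutoff. Use at least three independent runs at fixed dose, time, medium and density. Such dimming has been little documented, and your cells may brighten instead.

Blocking lysosomes pushes k towards zero, so dimming caused by clearance must disappear. Run vehicle and drug with and without chloroquine, excluding dead cells. If the reference dims, accept aliquots that dim within its range, fail to dim under chloroquine, and abolish phospho-S6 in chloroquine-free samples.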